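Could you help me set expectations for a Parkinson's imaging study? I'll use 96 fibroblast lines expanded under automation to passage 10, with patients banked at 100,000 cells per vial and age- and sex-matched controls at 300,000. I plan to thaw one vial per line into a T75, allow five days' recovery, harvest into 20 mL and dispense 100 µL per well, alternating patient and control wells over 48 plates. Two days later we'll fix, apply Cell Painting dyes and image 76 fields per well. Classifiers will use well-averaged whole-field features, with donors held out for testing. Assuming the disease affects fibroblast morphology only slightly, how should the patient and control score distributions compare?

Let's follow the cell numbers, since nothing here equalises them. We start patients at about 1,300 cells per square centimetre and controls at 4,000. Allowing roughly two to three doublings in five days, we harvest 0.4–0.8 million against 1.2–2.4 million. Each well receives one two-hundredth, so we seed about 2,000–4,000 patient cells against 6,000–12,000 controls.

Could confluence close that gap? A T75 holds roughly two to four million fibroblasts, so controls may begin slowing, but patients won't have time to catch up. Two more days should leave a difference of around two- to threefold.

That matters because whole-field features directly register cell coverage, and crowding also changes spreading, alignment and organelle staining. Alternating wells cannot balance it, averaging 76 fields measures it more precisely, and held-out donors carry the same banking difference.

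We should therefore expect widely separated scores, perhaps with almost no overlap, driven mainly by density. A slight disease effect alone would give heavily overlapping distributions. We need to seed the flasks with equal viable numbers, then count each harvest and dilute to a common concentration, say 30,000 cells per mL for 3,000 per well. Nuclear counts will confirm whether the groups then match.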